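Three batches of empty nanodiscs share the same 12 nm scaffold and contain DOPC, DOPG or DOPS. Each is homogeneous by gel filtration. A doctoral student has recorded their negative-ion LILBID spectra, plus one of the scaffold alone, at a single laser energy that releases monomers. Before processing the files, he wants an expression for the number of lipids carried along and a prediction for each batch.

All three lipids have dioleoyl tails. A departing scaffold carries a variable number of lipids, each adding mass m, so a spread of N lipids adds roughly Nm to its full width at half maximum. Hence N = (loaded width − bare width) / m.

Polar bonding might suggest larger N for PG and PS, but expect a tie, possibly because scaffolds mainly contact tails. N falls with smaller scaffolds or short saturated PG, while PC stays high even with saturated chains. Gaps of one or two need replicates before they mean anything.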